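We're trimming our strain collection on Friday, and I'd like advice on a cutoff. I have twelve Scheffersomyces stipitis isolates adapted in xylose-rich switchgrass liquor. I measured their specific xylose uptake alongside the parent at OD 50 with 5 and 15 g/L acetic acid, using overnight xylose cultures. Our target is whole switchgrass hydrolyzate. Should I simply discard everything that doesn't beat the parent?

That cutoff could discard your best production strain. An isolate that looks ordinary when already induced may excel at moving from glucose to xylose in acid, even after adaptation in xylose-rich liquor. This has limited support, so test it before discarding anything. Repeat the assay with parallel glucose and xylose precultures of all thirteen strains, collected with sugar still present and washed. Include the initial lag in each rate, and compare with the parent separately for each sugar. Keep winners from either comparison, giving glucose-grown winners priority for your hydrolyzate.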